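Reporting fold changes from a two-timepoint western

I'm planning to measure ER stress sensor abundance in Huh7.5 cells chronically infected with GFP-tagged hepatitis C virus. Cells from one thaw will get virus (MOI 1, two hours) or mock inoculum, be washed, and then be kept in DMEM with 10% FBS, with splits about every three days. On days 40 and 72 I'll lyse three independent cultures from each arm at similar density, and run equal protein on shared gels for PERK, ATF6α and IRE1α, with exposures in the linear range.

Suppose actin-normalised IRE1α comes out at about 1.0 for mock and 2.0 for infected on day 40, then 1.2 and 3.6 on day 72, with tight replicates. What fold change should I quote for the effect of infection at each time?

I picture one of these cells over ten weeks: it is trypsinised, reattaches, grows, depletes its medium and is split again, more than twenty times. Could that history alone raise IRE1α? It could, but the mock cell comes from the same thaw and lives through the same routine. Its rise from 1.0 to 1.2 suggests drift of about 20%, far short of the infected signal, and dividing by the same day's mock accounts for it.

I also wonder about its last few hours, since crowding and nutrient depletion can stress the ER. Both arms are harvested at similar density, however, and the replicates are tight, so I see no reason for a handling difference big enough to double or triple the protein. What consistently separates the cultures is their history of infection, including any adaptation to it.

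I would quote 2.0-fold on day 40 (2.0/1.0) and 3.0-fold on day 72 (3.6/1.2), each relative to its time-matched mock. Quoting 3.6-fold would credit infection with the drift in the controls. I would describe these as changes in IRE1α abundance, since activation would need a readout such as XBP1 splicing.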